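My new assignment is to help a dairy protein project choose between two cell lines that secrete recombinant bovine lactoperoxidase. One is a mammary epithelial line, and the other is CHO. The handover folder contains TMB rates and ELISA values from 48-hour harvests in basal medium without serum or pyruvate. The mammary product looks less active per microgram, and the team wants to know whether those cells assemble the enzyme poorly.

Before blaming assembly, I have to consider what happened after secretion. The related enzyme myeloperoxidase is irreversibly damaged by hydrogen peroxide arising in cultures, more in some lines than others, while remaining visible to an ELISA. Our scavenger-free medium would probably aggravate that. I cannot assume lactoperoxidase behaves likewise, so I will test it.

The decisive step is having catalase present while the enzyme accumulates, as nothing added to the old harvests would undo such damage. I will set up both lines in darkened flasks of complete medium, with no catalase or a series around 0.5 µM, and refeed every 24 hours. Untransfected cells with catalase will supply my background. Each collection gets 50 nM catalase and 1 mM PMSF before spinning and freezing.

Catalase would suppress the TMB signal, so I will trap lactoperoxidase on antibody-coated wells and wash before developing. Parallel wells will give total antigen, with one purified standard serving both assays.

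I will compare active-to-total ratios at a dose that is saturating for both lines. If they converge, peroxide explains the deficit. Otherwise, faulty assembly remains a candidate.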